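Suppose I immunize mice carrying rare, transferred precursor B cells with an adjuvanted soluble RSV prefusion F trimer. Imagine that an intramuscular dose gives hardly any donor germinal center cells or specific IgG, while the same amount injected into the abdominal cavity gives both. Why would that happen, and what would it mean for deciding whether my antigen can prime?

**Best answer:** It would mean that your antigen can prime and that the muscle regimen failed to reveal it. This pattern occurs with the HIV trimer ApexGT5 in Sigma adjuvant, in mice with around ten PCT64 precursors per million B cells. It cannot be assumed for RSV F.

Even for that Env trimer, the reason is unknown. The protein might lose its intact binding site after injection into muscle, or too few precursors might encounter enough antigen in the draining nodes. A difference between routes cannot tell those apart.

Confirm the pattern in a single experiment at your intended precursor frequency. Use an identical batch and dose for both routes, and give each an adjuvant-only control. At about day 13, assay epitope-specific serum IgG and count transferred germinal center cells in both spleen and draining nodes.

If you are selecting an intramuscular formulation, count a failure in muscle against that regimen. For your question about priming ability, if the pattern holds, state the intramuscular limitation and continue with intraperitoneal injections and spleen analysis.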